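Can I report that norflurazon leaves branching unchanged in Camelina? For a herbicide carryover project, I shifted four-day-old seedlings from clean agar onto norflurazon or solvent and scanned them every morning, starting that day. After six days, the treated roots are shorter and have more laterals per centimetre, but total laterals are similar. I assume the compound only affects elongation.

Rescore your scans with each root split where its tip lay on moving day. Use the length in the first scan to locate that point. Count emerged laterals and measure length on either side, then compare old root with control old root and new with new. Start at days three and four, and work through the remaining scans to see when differences appear.

Norflurazon inhibits phytoene desaturase, as fluridone does. In Arabidopsis, moving seedlings onto fluridone produces extra laterals on tissue already present, apparently because auxin rises temporarily. Root formed afterwards branches much less. Your similar totals could therefore be a gain cancelling a loss, and looking only at the new stretch would reveal just the loss.

If the older stretch carries more laterals than its control, you have an increase that no length correction can explain away. Staging primordia would tell you whether more were initiated or they simply emerged sooner.

Camelina may differ in response and schedule, so let your daily counts settle that, and check specificity by repeating with fluridone.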